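Can a convenience hide the thing you are looking for? Chemists find a drug's RNA targets with probes that bond to their neighbours under light. Building in a retrieval tag saves a step, but the tag or its linker probably clings to other RNAs, and the true target can disappear into the background. Any passenger may change how its carrier behaves.

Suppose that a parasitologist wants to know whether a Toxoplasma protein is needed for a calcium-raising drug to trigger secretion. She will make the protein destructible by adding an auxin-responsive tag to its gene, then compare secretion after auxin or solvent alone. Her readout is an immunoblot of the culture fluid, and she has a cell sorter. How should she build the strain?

Here too, the measurement is a contrast, and whatever is attached affects its baseline. A fluorescent protein would be her retrieval tag, making cells easy to sort. Where the probe gains unwanted contacts, though, her protein might lose useful ones. Secretion could be low before any auxin arrives, making a necessary protein seem irrelevant.

Fluorescent fusions can erase such a difference in parasite gliding, probably through bulk, even when destruction works and other traits respond. For secretion, that remains a suspicion. She should attach only a linker, a minimal destruction tag, or degron, and the short HA epitope. She can sort on transiently expressed fluorescent Cas9, genotype clones, and verify depletion by HA blot at three hours. Then she should check that solvent-treated parasites secrete as much as their untagged parent.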